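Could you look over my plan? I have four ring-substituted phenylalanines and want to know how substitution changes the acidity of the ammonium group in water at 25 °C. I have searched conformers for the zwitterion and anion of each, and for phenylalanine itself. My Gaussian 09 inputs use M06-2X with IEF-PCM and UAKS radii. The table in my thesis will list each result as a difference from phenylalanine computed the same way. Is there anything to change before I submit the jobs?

You can go ahead with IEF-PCM. Its tendency to overestimate matters when you predict absolute amino acid pKa values against computed water and hydronium with no calibration. That is when D-PCM with escaped-charge compensation is worth using. You are reporting differences for the same group in closely related molecules, so a common offset subtracts out and gives you no reason to switch.

First, optimize the lowest zwitterion and anion conformers of all five compounds in solution, for example with IEF-PCM/6-31+G*. Run frequencies there to confirm minima and obtain thermal corrections at 298 K. Check that the proton stays on nitrogen in each zwitterion.

Next, run M06-2X/6-311++G** single points with IEF-PCM water, using `Radii=UAKS`, `Alpha=1.2` and `Surface=SES`. Keep the basis, cavity and treatment of nonelectrostatic terms the same across all ten jobs. This consistency matters most, because the cancellation depends on it.

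Then add the thermal corrections and calculate D = G(anion) − G(zwitterion) for each compound, in kcal/mol. Your table entry is ΔpKa = [D(derivative) − D(phenylalanine)]/1.364. A negative value means that the derivative is more acidic. Water, hydronium and the water concentration term all cancel, so you need not calculate them.

After that, compare the geometries. If one derivative adopts a different side-chain orientation from the parent, compute both orientations for both compounds to make sure you have not missed a lower conformer. An error of 0.7 kcal/mol moves a result by about half a unit, which could exceed the effect of a distant ring substituent.

Finally, put a related compound with a measured shift through the same procedure to get a sense of your resolution. Subtraction removes the shared bias but leaves errors specific to each molecule, so describe very small differences as unresolved.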